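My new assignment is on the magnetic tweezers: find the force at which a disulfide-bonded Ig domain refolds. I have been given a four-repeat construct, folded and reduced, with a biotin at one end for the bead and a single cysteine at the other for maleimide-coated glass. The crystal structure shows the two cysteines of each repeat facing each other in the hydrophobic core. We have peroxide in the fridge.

Peroxide by itself could leave those sheltered pairs mostly unbonded for days, whichever instrument I use. I will catalyze the reaction with 1 mM CuCl₂ in 0.3% peroxide overnight, without reductants or EDTA, moving from 4 °C to room temperature if necessary. Then 20 mM TCEP for 30–60 minutes on ice should free the anchoring cysteine and spare the core bonds. Size exclusion will clear the reagents before coupling. This is little tested beyond titin, so I will check mass and aggregation, and confirm that steps are shorter than in untreated tethers.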